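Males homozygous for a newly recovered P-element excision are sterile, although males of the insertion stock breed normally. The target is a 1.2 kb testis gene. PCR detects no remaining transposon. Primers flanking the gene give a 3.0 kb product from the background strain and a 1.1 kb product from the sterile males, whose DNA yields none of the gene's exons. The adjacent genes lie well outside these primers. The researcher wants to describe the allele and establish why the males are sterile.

**1. What is the standard analysis, and when does it mislead?**

One normally sequences across the excision junction and interprets the phenotype from that read. This can mislead when the junction is intact or the damage explains nothing, because an indel of a few bases may sit unread 1–2 kb away. Such lines need the entire gene and several kilobases of surrounding DNA compared with the parental chromosome.

**2. Does that concern apply to these males?**

It does not. Their product is 1.9 kb short and every exon is missing, so the target gene has been deleted. That already offers an explanation for the sterility, and there is no remaining gene in which a subtle lesion could hide. Ordinary breakpoint analysis is appropriate.

**3. How should the researcher finish the job?**

She should sequence the 1.1 kb product, align it with the undeleted region, and report both endpoints and any extra bases at the join. She should then cross in a wild-type transgene. Restored fertility would confirm that loss of this gene causes the defect.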